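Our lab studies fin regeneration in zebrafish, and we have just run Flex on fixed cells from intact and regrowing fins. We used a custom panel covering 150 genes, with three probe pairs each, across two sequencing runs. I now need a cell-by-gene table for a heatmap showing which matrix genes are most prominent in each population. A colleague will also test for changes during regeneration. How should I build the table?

Probes aimed at the same transcript can give counts that differ by a factor of a hundred or more. Expect one or two to carry many of your genes. Those genes will look dimmer than equally abundant genes with three good probes, whether you sum or average all three.

Begin with probe-level counts for genuine cells, combining intact and regrowing fins. Find every probe's mean, zeros included, and express it as a fraction of the best mean for its gene. Examine those fractions, remembering that they are noisy for scarcely detected genes. Set aside probes under 0.2, and see how much the selection changes at 0.1 and 0.3. Apply a single selection to both runs to avoid introducing a batch effect. Average each gene's remaining probes within each cell, then normalize.

Since the panel is custom, verify that the strongest probes label the expected populations and that rejected ones do not mark a rare one. Draw the heatmap from plain sums too, as the benefit of filtering is unproven.

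Give your colleague the integer sums. Count models need them, and constant probe efficiency largely cancels when one gene is compared across conditions.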